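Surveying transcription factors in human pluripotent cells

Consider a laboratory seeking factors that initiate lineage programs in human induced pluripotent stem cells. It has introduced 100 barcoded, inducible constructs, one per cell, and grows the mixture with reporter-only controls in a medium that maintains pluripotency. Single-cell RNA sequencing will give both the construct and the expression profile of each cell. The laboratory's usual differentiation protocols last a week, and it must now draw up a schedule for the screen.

A pooled screen can evaluate only the cells that remain at collection. In mouse ES cells held in serum and LIF, strong factors alter transcription within 12–24 hours, and their cells subsequently lose ground through slower division and death. A deficit of one doubling per day leaves about an eighth of the original representation after three days. A week's wait can therefore remove the strongest hits.

The same competition is plausible in human maintenance cultures, but the mouse evidence is limited and its timing must be recalibrated.

First, induce several known strong and weak factors individually. Record markers, cell numbers and death at 12, 24, 48 and 72 hours, continuing longer if induction is slow. Second, set the main harvest at the earliest clear response, with 24 hours as the provisional choice. Third, add a later sample for slower factors if funds allow, retaining all early hits. Finally, list cell numbers alongside expression scores and retest shrinking populations alone.

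Early profiles show programs beginning. A screen for mature cell types needs its own schedule.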